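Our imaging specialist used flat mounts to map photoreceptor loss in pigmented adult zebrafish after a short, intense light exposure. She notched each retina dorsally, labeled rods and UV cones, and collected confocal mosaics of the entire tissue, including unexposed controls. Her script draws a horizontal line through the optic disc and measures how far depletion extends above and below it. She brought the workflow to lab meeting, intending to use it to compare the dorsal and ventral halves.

Our review recommended moving the line. Flattening a zebrafish retina leaves the disc in the ventral half. A horizontal strip of rod loss can run above the disc while remaining mostly below the true middle, so her script could report the opposite of the real asymmetry. Imaging the entire tissue does not correct that assignment.

She should trace from the ventral edge to the dorsal edge through continuous tissue, avoiding the relief cuts, and place the divider at half the traced length, h. If a lesion runs from distance a to distance b, its ventral share is max(0, min(b, h) − a), and its dorsal share is max(0, b − max(a, h)). Each should be reported as a percentage of h.

Rods and UV cones need separate measurements because their lesions can lean in opposite directions. UV cone borders are sharp, whereas graded rod loss needs a fixed cutoff against matching control locations. She should repeat this at anterior, central and posterior levels, then check whether shifting the divider by her tracing uncertainty changes the conclusion.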